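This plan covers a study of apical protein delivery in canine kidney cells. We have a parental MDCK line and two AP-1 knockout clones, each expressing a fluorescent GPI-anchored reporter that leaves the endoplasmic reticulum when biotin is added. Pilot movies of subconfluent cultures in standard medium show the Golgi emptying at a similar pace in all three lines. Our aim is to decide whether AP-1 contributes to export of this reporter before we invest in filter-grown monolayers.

The pilot cannot exclude AP-1. When sorting fails, microtubule-dependent tubules can drain the Golgi of apparently unsorted cargo, leaving its fluorescence decay nearly normal.

Each line will therefore be imaged with vehicle and with 10 µM nocodazole, added four hours before biotin and maintained. We will confirm that stacks scatter and parental cells still export. We will record for two hours, mask every stack with a Golgi marker, measure arrival separately, and fit the decline from the peak to F(t) = A·exp(−t/τ) + C. Traces without a decline will be reported as the fraction retained.

The primary comparison is τ(knockout)/τ(parental) in nocodazole versus vehicle, across independent experiments. A larger ratio in nocodazole will suggest a microtubule-dependent bypass. In vehicle, we will also count tubules and co-release the cation-dependent mannose 6-phosphate receptor, which normally travels separately. Shared tubules will suggest failed sorting.

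A nocodazole defect establishes a role in microtubule-independent export without measuring AP-1's share of normal traffic. The evidence for masking comes mainly from HeLa cells, so these arms will test whether it applies to MDCK.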